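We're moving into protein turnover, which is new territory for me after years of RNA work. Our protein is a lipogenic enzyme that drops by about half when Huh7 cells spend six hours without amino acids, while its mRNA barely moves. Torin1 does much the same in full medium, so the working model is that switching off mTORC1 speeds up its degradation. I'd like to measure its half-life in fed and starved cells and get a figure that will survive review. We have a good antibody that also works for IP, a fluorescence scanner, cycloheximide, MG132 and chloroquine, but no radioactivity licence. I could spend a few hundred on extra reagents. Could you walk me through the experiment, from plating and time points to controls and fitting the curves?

Use an azidohomoalanine (AHA) pulse-chase, because cycloheximide reactivates mTORC1 in starved cells and could erase your effect. Buy AHA, a fluorescent alkyne and click reagents.

Grow one 6 cm dish per sample to 70% confluence. Label for four hours with 50 to 100 µM AHA in methionine-free medium with dialysed serum, then recover in complete medium for 30 minutes. Chase in fed, starved and 250 nM Torin1 conditions, all with dialysed serum, for 0, 2, 4, 6, 9 and 12 hours. Immunoprecipitate equal lysate fractions, click, run and scan.

Include no-AHA controls, phospho-S6K blots and six-hour starved samples with 10 µM MG132 or 50 µM chloroquine.

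Fit exponentials to three independent experiments and compare rates (half-life is ln2/k). Unchanged decay suggests reduced translation, testable by pulsing during Torin1 treatment.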